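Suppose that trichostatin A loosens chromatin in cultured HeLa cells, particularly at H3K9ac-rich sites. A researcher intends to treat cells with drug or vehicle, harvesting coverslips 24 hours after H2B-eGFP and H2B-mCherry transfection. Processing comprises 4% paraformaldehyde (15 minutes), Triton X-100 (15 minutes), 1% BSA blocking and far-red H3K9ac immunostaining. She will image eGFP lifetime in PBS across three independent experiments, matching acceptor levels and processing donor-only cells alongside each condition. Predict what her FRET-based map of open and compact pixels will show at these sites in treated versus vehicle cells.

Treated cells should show more open pixels and fewer compact ones at H3K9ac-rich sites than vehicle cells, with longer eGFP lifetimes and lower FRET efficiency.

Energy transfer from H2B-eGFP to H2B-mCherry falls steeply with distance. When trichostatin A loosens chromatin, tagged nucleosomes move apart, so the donor is quenched less and its lifetime rises towards the donor-only value. The shift should be strongest at H3K9ac-rich sites, where loosening is greatest. Paraformaldehyde crosslinks the chromatin before permeabilisation and should preserve this difference, even if fixation shifts absolute lifetimes in both groups.

The drug also increases H3K9ac staining, so could the extra far-red dye quench eGFP and hide the opening? This is unlikely, because the dye absorbs only weakly where eGFP emits and is held away from the histones by antibodies. Any small effect would also appear in the donor-only cells processed with each condition, and so be included in the reference lifetime. With acceptor levels matched, the lower FRET in treated cells can be read as looser packing.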